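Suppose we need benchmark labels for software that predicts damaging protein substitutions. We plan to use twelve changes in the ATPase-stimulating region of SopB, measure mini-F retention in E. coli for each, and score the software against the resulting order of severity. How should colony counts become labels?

Ordinarily one labels from native-locus loss, which makes poor ATPase stimulators look benign and penalizes correct predictions. Each generation retains a fraction 1 − L of carriers, so after g generations F = F₀(1 − L)^g, giving L = 1 − (F/F₀)^(1/g). Counts thus distinguish proteins only where L differs. For weak stimulators, L stays near wild type at the native locus, but rises hundreds of times when another plasmid supplies sopAB, at tenfold native levels, to a sopC-only mini-F. Measure both arrangements, record native-locus L as natural stability, and take the benchmark labels from two-plasmid L.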